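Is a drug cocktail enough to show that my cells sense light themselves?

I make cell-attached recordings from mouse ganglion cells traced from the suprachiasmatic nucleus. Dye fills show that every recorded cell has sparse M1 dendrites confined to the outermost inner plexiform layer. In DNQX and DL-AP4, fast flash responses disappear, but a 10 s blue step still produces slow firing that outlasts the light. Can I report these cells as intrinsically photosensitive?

Best answer: Yes, the usual interpretation is appropriate here.

Blockade causes trouble when you want a census of all melanopsin cell types from their spikes. In weakly expressing types, the photocurrent probably adjusts synaptically driven firing without reaching threshold alone, so the drugs leave those cells silent. Such a census calls for an additional test before drugs, comparing cone-matched, rod-saturating spectra that differ for melanopsin, with cells accepted on either test. Results with that approach vary among labs, so anyone adopting it should check it in melanopsin knockouts.

Your fills, however, show that every cell is an M1. These have strong photocurrents that can drive spikes unaided, and yours are doing so. A spectral comparison would add little, and M1 cells may well fail it, probably through persistent firing or depolarization block.

Go ahead with your analysis. Document the loss of fast responses, compare firing during and after repeated steps with the preceding baseline, and report the slow time course. Keep the conclusion specific to the M1 population you sampled.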